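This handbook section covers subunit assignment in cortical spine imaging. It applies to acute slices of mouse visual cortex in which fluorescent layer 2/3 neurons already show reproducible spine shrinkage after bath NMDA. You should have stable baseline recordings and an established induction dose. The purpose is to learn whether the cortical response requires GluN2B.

1. Choose conantokin-G, which competes at GluN2B's glutamate site. Hippocampal shrinkage needs agonist binding without ion flow, so allosteric Ro 25-6981 can halve current yet miss the dependence.
2. Supply 2 µM peptide or vehicle from 40 minutes before recording onward, so that the block is established and maintained.
3. Compare baseline-normalized spine fluorescence across animals 50–60 minutes after NMDA. Substantial protection implicates GluN2B, pending genetic confirmation.
4. Include MK-801 slices, because cortex may differ from hippocampus. If their spines stop shrinking, current probably matters and allosteric inhibitors may be informative.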